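When does a ratio stop describing the thing I care about? I've been reading about Fura-2 calcium imaging, where one fluorescence signal is divided by another to cancel fading. The two can fade at different speeds, so the ratio drifts while calcium stays put.

Then there is a virus-free influenza assay with competing reporter genes. Extra polymerase can improve the weaker reporter's score while reducing its output, possibly because a partner protein runs short. Its reference, the same reporter tested alone, falls too. Both methods conceal movement in the denominator.

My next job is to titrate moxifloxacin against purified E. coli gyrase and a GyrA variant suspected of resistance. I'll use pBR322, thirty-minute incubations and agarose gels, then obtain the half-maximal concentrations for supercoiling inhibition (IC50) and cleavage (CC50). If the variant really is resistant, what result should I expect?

I'm tempted to predict two higher numbers. But CC50 has a denominator too, the enzyme's own maximal cleavage. If that sinks like the reporter's reference, a tiny response still fills the scale, and I might declare the variant sensitive. The analogy can't tell me whether it will sink. It is a known property of some gyrase variants that it does, leaving IC50 normal and CC50 even lower than wild type's.

So I should expect either weaker potency or a shorter curve, possibly both. Unlike imaging drift, this change is something to measure and keep. I'll titrate to saturation with matched enzyme and DNA, verify drug-free activity, and plot linear product as a percentage of input. After subtracting each enzyme's baseline, I'll compare plateaus across replicates. A severalfold drop would support resistance, and I'll distrust any CC50 from a nearly flat curve.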